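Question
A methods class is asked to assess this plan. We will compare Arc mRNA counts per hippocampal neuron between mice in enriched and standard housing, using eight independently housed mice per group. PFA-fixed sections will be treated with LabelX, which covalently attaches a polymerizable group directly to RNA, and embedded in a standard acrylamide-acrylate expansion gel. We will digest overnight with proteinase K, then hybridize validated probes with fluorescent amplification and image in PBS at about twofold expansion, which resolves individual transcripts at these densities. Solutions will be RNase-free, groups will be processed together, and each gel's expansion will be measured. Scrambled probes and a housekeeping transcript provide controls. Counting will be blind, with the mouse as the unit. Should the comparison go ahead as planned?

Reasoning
The first thing to establish is whether the RNA survives the move from tissue to gel. In ordinary fixed sections, transcripts are held largely by crosslinked protein, which overnight proteinase K would destroy. That would matter if the gel anchored only proteins. Here LabelX attaches the polymerizable group to RNA itself, so the transcripts remain tethered after digestion, which is the purpose this chemistry was designed for.

Might that modification obstruct hybridization? It could cost some binding sites, but such probe sets generally target many sites per transcript, these probes are validated, and both groups are processed together. There is no evident reason for housing to alter detection efficiency. The scrambled probes and housekeeping transcript would also expose substantial background or RNA loss.

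Crowding could be more troublesome, because Arc is known to be strongly induced in a subset of neurons, and merged spots would compress a real increase. Gels also expand less in PBS than in water. However, you state that twofold expansion resolves individual transcripts at these densities, and the salt helps keep probes and amplification products hybridized. Differences in swelling do not change the number of molecules in a neuron, and each gel is measured anyway.

On the biological side, Arc responds within minutes to activity, so counts will reflect recent experience as well as lasting effects of housing. That would limit a claim about permanent changes in baseline expression, but the stated aim is simply to compare mice in the two conditions, and their ongoing activity is part of that contrast. Nothing suggests that the groups are handled differently at collection. Independent housing removes shared-cage dependence, analysis by mouse avoids treating neurons as replicates, and blind counting protects against selective scoring. Eight mice per group could miss a subtle difference but is reasonable for a substantial one.

I am fairly confident that the method is being used within the conditions it needs. Yes, the comparison should go ahead as planned.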